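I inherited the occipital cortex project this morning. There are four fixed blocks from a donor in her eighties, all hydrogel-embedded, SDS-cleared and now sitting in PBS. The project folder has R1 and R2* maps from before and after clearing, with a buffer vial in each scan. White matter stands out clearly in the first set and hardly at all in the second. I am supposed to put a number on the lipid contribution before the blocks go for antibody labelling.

My first impulse is to subtract the maps and call the difference lipid. But that assumes everything else stayed at the same concentration. Cleared tissue can grow about 1.45 times in length, which is roughly threefold in volume, and PBS won't bring it all the way back. Extra water could be hiding contrast from what remains, so my number would probably be too high.

What I need most is a scan at the original size, which means postponing the labelling. I'll first segment grey and white matter in both existing datasets to get their volumes. Then I'll put the blocks in 47.5% 2,2′-thiodiethanol (TDE), follow volumes and rates until they level off, and rescan with a vial of the same solution. I must check that each tissue really is near its starting volume.

Next comes C = R(white) − R(grey), followed by 1 − C(after)/C(baseline), for each rate. I'll hand over both answers, since PBS matches the buffer and TDE matches the size. If contrast comes back, differences in protein and water content would be plausible sources.

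Can I test dilution itself? I can subtract the vial's rate from each tissue's rate, multiply by that tissue's volume relative to baseline, and redo the contrast. If corrected PBS and TDE values agree, dilution looks credible. Otherwise I should suspect the solvent or the model. I'll label this check as unvalidated.

I still won't have a pure lipid fraction. TDE shifts relaxation and gives proton signal, so I need to look at its vial and the echo decays. I'll also request iron and lipid stains on adjacent tissue, because lost iron would affect R2* especially, and white matter is the last to clear.

The evidence for recovery is slight and doesn't distinguish shrinkage from solvent action. I'll have to see how much returns in each rate in my own blocks.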